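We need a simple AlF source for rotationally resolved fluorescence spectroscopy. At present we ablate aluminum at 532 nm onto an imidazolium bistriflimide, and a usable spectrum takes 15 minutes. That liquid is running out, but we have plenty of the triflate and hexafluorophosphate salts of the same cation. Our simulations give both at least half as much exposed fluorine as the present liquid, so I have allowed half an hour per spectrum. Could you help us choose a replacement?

Choose from measured AlF output, because the anion can change it more than tenfold even at similar fluorine exposure.

1. Assign each candidate a ratio r, its signal divided by the bistriflimide signal. Start triflate at 0.07–0.10, although both anions carry CF₃ groups. Hexafluorophosphate needs its own pilot, with room for a signal more than tenfold below your prediction. Consider buying tetrafluoroborate, for which 0.9–1.3 is a sensible start despite its low exposure.

2. Convert r into time. Multiply your 15 minutes by 1/r if signal shot noise dominates, or by 1/r² if background does. At r = 0.07, a spectrum takes about three and a half hours or about two days. That makes triflate a poor source.

3. Begin the pilots at high fluence, around 40 J/cm². Strong producers give roughly three times the signal they give near 10 J/cm², and weak ones may be unmeasurable at the lower setting.

4. Save enough bistriflimide to alternate with each candidate at identical fluence. Integrate over ablation–probe delay, ending before AlF scattered from the walls returns, and update r from those integrals.

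5. Before rejecting a surprisingly faint candidate, repeat with liquid from another supplier, verified by proton and fluorine NMR.

If you also want to know how deep the aluminum reaches, measure at two fluences. Compare the yield ratios with ratios of bulk fluorine number density and of fluorine's share of solvent-accessible area, counting only atoms first hit by a 0.18 nm radius probe dropped along the beam. Movement toward the surface value at lower fluence suggests shallower sampling. A yield far below both suggests chemistry.

The starting ratios rest on few liquids and one apparatus, and the reactive plume species is unknown, so let your own pilots decide.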